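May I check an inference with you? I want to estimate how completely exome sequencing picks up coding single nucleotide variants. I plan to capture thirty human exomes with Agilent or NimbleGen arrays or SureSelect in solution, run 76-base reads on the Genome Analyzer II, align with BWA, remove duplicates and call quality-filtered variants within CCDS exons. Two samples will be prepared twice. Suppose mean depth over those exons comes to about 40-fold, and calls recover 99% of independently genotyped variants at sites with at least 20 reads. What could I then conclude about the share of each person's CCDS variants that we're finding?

Let's write down two sets: all of a person's CCDS variants, and the genotyped variants with at least 20 reads. To carry 99% across, we need those sets to be equally easy to call.

But capture and amplification underrepresent GC extremes, and repeats and paralogues map poorly. At a 40-fold mean, we might roughly expect a quarter of bases below 20 reads, including some with none. Heterozygotes suffer first. Genotyping panels also favour unique, well-behaved sequence, which flatters us further.

Would these losses cancel across preparations? They mostly follow the sequence and probe design, so our duplicates can agree beautifully while missing the same variants.

Now we can size it with illustrative numbers. If 75% of variants are well covered and found at 99%, 15% are found at 85%, and 10% at 20%, we recover 89% overall. Even 5% uncallable variants would dwarf our measured 1% loss.

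So we can conclude 99% sensitivity only at well-covered, genotypable sites. The overall share will be lower, perhaps roughly 80 to 90%. To estimate it, we should measure recovery at every depth, counting no-calls as misses, and weight by each person's CCDS depth distribution, separately by platform. Even that will be somewhat optimistic for repeats.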